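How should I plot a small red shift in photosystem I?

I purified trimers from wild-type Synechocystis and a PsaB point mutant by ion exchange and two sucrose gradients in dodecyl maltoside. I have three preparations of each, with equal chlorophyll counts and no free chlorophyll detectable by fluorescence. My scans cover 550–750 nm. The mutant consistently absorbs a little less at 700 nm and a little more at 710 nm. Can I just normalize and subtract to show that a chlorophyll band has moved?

Yes, your existing spectra will do. Correct their baselines, divide each by its area over 550–750 nm, and multiply both by the same chlorophyll count per monomer. Plot mutant minus wild type, alongside differences among your wild-type preparations. A trough near 700 nm and a peak of similar area near 710 nm, both exceeding that background variation, support a red shift.

The time to hesitate is when someone interprets 350–520 nm in preparations like these. Two gradients can leave more loosely attached carotenoid in one sample than in the other, which looks like pigment gained or lost through mutation. That calls for another mild gradient on both samples to see which features remain.

Your feature lies at 700–710 nm, where carotenoids do not absorb appreciably, and they contribute almost nothing to your normalization area either. Carryover of carotenoid therefore cannot produce your signal. You have also checked for free chlorophyll, which could have distorted the red band. Go ahead and make the figure without further purification.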